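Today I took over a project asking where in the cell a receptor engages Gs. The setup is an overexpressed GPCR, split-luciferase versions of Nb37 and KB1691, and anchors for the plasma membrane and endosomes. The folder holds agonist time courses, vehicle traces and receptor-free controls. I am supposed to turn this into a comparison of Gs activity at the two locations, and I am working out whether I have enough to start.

I cannot call these traces Gs yet. Both sensors also pick up a Gq/11-dependent response if the receptor couples to both families. That response needs agonist and receptor, just as Gs does, so none of my controls would flag it. Its share can range from little to most of the signal depending on receptor and location, which could create a false difference between compartments.

For each sensor and anchor, I will divide the cells between 1 µM YM-254890, to block Gq/11, and 0.1% DMSO. After 30 minutes at 37°C, with the drug still present, I will take five minutes of baseline, add agonist or vehicle, and follow the signal for 30 minutes.

I will express each well relative to its baseline and subtract the corresponding vehicle average. Whatever persists in YM-254890 is my Gs measurement. The gap between the DMSO and inhibitor curves estimates Gq/11, though crosstalk could blur it.

This rests on only two receptors in HEK293 cells. I can check mine in Gαs/Gαolf double knockouts, where the drug should abolish any leftover response.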